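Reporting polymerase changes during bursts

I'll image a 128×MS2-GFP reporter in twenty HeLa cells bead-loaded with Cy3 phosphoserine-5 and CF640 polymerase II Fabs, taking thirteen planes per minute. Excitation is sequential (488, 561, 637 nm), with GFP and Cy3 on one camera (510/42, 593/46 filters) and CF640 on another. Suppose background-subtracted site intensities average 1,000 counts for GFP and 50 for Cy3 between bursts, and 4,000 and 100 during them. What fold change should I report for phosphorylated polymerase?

Let's start with a GFP molecule at the site. During the 488 nm exposure it shines brightly, and some emission falls in the 593/46 band. Leakage of just 1.7% of the extra 3,000 counts would explain the entire Cy3 rise. But we record Cy3 during the separate 561 nm exposure, when GFP absorbs almost nothing, and its earlier fluorescence has died within nanoseconds. Sharing a camera doesn't change that, so leakage should be far below the level needed. Cells without Cy3 Fab would confirm it.

Now let's follow a Fab. After bead loading and the usual recovery period, it diffuses through the nucleus, binding and releasing phosphoserine-5 over seconds. Could it block the polymerase or lag behind a burst? At tracer levels it occupies few of the many tail repeats, and its exchange is quick compared with bursts lasting minutes. It should therefore follow the changing mark reasonably well.

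We should report 100/50, a twofold increase in serine-5-phosphorylated polymerase II signal during bursts, with no GFP subtraction. That signal reflects accessible phosphorylated epitopes, so it can include both more polymerases and more phosphorylation per polymerase.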